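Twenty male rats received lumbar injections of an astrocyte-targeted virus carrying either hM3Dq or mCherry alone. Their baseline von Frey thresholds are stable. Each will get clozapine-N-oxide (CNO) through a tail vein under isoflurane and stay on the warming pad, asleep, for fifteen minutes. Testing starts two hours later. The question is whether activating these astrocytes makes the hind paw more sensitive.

The usual approach treats anesthesia as harmless once it wears off, but this overlooks how hypersensitivity develops. Astrocyte Gq activation appears to strengthen nociceptive synapses when touch and movement input accompanies its first minutes, and to weaken them otherwise. An anesthetized rat lacks that input. It follows that thresholds will probably stay near baseline, even after full waking.

Therefore, inject habituated rats intraperitoneally while awake, and let them move immediately for at least fifteen minutes. The sensory explanation rests mainly on recordings, so check any anesthetized group against an awake-dosed one, with mCherry controls for both.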